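Muscle staining in zebrafish larvae is meant to reveal fibres weakened by a steroid. Yet treated larvae can look intact, probably because they swim too little to tear anything. Warm them briefly to make them swim, and fibres detach. A property that shows only when two conditions coincide is easily missed by a test that provides one.

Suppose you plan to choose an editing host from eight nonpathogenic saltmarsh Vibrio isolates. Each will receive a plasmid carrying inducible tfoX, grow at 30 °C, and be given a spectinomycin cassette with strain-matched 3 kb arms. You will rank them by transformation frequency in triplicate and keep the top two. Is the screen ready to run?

This screen also judges a capacity after meeting just one of its conditions, and anything awaiting the other will score low. TfoX, like the steroid, sets things up. The counterpart of swimming is QstR, a second regulator needed by DNA uptake genes and often dependent on quorum sensing. An isolate short of it could be discarded as a poor host. Unlike the larvae, it needs a regulator supplied, with no added stress.

Co-expressing qstR can raise a weak transformer over 100-fold, probably by relieving that shortage, although the evidence is thin. Amend the plan:

1. Place qstR downstream of tfoX in one inducible operon.
2. Compare empty vector, tfoX and tfoX-qstR in each isolate and a strong control strain, using 300 ng of donor throughout.
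3. Divide resistant colonies by viable cells, and compare on a log scale.
4. Look for gains where transformants are rare but confirmed. Expect little from strong transformers or those yielding nothing.
5. Complete this comparison before dropping a weak isolate or deleting its nuclease gene, dns.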